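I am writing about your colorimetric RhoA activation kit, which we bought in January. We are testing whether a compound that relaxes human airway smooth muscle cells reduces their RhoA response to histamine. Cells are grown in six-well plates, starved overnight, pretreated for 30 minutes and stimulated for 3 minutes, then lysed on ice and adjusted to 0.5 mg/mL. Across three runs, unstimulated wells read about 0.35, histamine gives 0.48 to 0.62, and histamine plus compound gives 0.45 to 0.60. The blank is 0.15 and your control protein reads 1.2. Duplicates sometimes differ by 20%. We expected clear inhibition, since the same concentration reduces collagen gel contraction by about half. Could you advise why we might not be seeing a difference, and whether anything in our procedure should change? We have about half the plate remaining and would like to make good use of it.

The likeliest explanation is that your compound relaxes the cells without lowering active RhoA. Acting on ROCK, calcium signaling or myosin could halve contraction and leave this reading unchanged. Your blank and control protein indicate that the kit is working, and histamine gives a reasonable 1.7 to 2.4-fold rise after blank subtraction.

However, you could be missing partial inhibition. Halving the histamine response would lower absorbance by about 0.07 to 0.14, similar to your duplicate variation. Use triplicates, remove bubbles, keep washes identical and never let wells dry. Drain all PBS before lysis, snap-freeze aliquots within 10 minutes, and try 1 mg/mL if yield allows.

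Timing is the other possibility, since gel contraction reflects much longer signaling than your 3-minute sample.

Before using more strips, blot for phospho-MYPT1 (Thr853) and phospho-myosin light chain at 1, 3 and 15 minutes, with 10 µM Y-27632 as a control. If both fall, the compound probably acts on the RhoA/ROCK pathway. If only light chain phosphorylation falls, examine calcium and myosin light chain kinase instead.

If phospho-MYPT1 falls, test vehicle, histamine, histamine plus compound, and histamine after cell-permeable C3 transferase at the time of greatest effect. Three independent experiments in triplicate take 36 wells, leaving room for blanks and control protein. Inhibition by C3 but not your compound would point downstream of RhoA.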